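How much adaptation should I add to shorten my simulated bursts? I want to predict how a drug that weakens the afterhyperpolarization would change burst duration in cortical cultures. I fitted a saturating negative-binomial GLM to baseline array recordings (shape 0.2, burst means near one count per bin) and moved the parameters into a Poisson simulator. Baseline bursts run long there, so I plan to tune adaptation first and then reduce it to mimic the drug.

Restore the count noise before touching adaptation. Sample Poisson(gλ), where λ is the model's mean and g is redrawn from Gamma(shape 0.2, scale 5) for every electrode and bin.

Overdispersion apparently helps finish bursts, because silent stretches topple saturated activity. Without it, your unchanged weights should burst often and for too long. Retuning would credit adaptation with the noise's work and could distort your drug prediction. Re-estimating everything under Poisson would probably make bursts scarce instead. This account is only qualitatively supported, so verify that baseline durations recover before simulating the drug.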